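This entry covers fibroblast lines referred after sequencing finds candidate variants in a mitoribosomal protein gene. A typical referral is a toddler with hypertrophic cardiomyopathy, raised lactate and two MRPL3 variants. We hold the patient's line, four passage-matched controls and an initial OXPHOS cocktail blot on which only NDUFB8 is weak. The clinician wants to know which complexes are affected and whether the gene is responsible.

Do not issue a report from the cocktail alone. Its complex IV marker, MT-CO2, can stay normal in deficient cells despite being made by mitoribosomes. Steps 1 and 2 matter most.

1. **Blot COX4 as well.** This nuclear-encoded subunit can fall when MT-CO2 does not. It runs at about 17 kDa, near NDUFB8, so use a second membrane or another host species and fluorescence channel. Never use it as the loading control.
2. **Measure respiratory chain enzyme activities on every line.** A normal band does not establish that the enzyme works.
3. **Add whole-cell proteomics when possible.** Using several controls, plot log2(patient/control mean) for each protein, grouped by complex and by large and small ribosomal subunit. Groupwide shifts can expose mild complex III loss that blots miss. Complex II should hold steady because it is entirely nuclear-encoded. Both ribosomal subunits may drop.
4. **Apply fixed reporting rules.** Complex IV is deficient if activity is below our reference range. Its abundance is reduced if MT-CO2, COX4 or the subunit group is reproducibly below the control range. It is unaffected in these cells only if activity and several subunits are normal. A normal MT-CO2 band alone leaves it undetermined.
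5. **Test causation by rescue.** Transduce patient and control cells with wild-type cDNA or control vector. Calculate patient/control ratios within each vector to allow for transduction effects. Deficits due to the gene should improve only with the cDNA. Include uncoupled respiration, because basal respiration may recover little.
6. **Limit the conclusions.** Preserved MT-CO2 argues neither for a benign variant nor for mild disease. Statements about translation need pulse labeling, and heart or muscle may be more affected than fibroblasts.

The evidence comes from very few patients, so nobody knows how often MT-CO2 misleads. A low band still counts, and a normal COX4 band does not replace the enzyme assay.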